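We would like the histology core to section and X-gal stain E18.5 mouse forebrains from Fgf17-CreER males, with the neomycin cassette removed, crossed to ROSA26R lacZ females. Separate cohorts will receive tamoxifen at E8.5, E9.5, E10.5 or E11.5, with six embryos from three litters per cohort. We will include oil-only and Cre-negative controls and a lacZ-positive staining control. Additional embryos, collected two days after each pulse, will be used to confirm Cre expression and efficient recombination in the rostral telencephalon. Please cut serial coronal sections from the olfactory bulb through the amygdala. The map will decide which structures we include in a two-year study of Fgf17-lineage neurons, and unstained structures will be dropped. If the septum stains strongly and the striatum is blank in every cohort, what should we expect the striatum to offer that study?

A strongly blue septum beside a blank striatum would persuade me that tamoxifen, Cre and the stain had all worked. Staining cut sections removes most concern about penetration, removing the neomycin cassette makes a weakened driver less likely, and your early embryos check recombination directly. But would every descendant still turn blue once it had become a striatal neuron? Recombination is permanent, whereas staining requires the cell to keep making enough enzyme. Your early embryos mostly test progenitors, and the septum speaks only for septal cells. If ROSA26R were weakly expressed in some neurons, all 24 embryos could show the same false blank with every control passing, because they share the reporter. Labs differ on how completely it labels neurons, so this is a risk to check in your own lineage.

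Go ahead with the sections, but also cross the driver to an independent neuronal reporter, such as Tau-lox-STOP-lox-mGFP-IRES-nLacZ, and compare the two at E18.5 with matched pulses and section levels. ROSA26R still supplies the progenitor map, which the neuronal reporter cannot. Striatal cells seen only with the second reporter would keep the striatum in your study, while a blank with both would be reasonable grounds to drop it. Until then, I would report no contribution detected and leave it on the list.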